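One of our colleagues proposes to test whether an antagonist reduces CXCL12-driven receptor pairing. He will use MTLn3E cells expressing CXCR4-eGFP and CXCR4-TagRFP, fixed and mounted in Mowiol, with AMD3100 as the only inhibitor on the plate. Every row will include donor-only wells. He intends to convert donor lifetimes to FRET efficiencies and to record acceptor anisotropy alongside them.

The plan is sound. The thing to consider in any drug-treated FRET sample is whether the treatment supplies light of its own. That happens with dynasore in this fixed-cell assay: both channels gain a diffuse glow, and the donor seems to decay about three times as fast. Acceptor-channel anisotropy then rises, although real transfer would lower it.

His only inhibitor, however, is AMD3100. With that compound in this assay, lifetime and acceptor anisotropy agree and show no false FRET. He has no reason to change inhibitor, add washes or fit a background component.

He should calculate E = 1 − τDA/τD, taking τDA from the cells with both tags and τD from the donor-only wells of the same row, which handles drift across the plate. Ligand alone should shorten the lifetime by roughly a tenth. A smaller ligand response in the presence of AMD3100 can be read as less ligand-induced FRET, with his anisotropy images providing a second readout.

He should run the plate and analyse it as proposed.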